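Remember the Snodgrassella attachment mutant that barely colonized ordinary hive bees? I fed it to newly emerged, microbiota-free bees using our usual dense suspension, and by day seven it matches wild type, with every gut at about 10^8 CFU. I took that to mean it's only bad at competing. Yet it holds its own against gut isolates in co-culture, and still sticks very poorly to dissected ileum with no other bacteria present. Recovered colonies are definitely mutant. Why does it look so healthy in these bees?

Most likely your assay hides a real attachment defect. A dense dose into an empty gut can let even a poor adherer establish, and by day seven both strains have probably reached carrying capacity. Equal counts at that one dose therefore don't show that it's only bad at competing. In hive bees it must grab scarce wall space before being washed out, which co-culture doesn't test. The mutant may also be sitting in the lumen or rectum, where whole-gut counts look normal because young caged bees rarely defecate.

I'd test this in the following order:

1. Plate ileum and rectum separately, opening and rinsing the ileum to distinguish loose from attached cells. Poor recovery from the wall despite normal totals means it is in the wrong place. FISH on sections will show this directly.
2. Feed individual microbiota-free bees about 10^2, 10^4 or 10^6 CFU of either strain in 5 µl and sample on days one, three and seven, using around ten bees per group across several cages. Look hardest at the lowest dose where wild type colonizes reliably. A higher colonizing dose or slower rise indicates an establishment defect even without competitors, though competition could still add to it. House treatments separately, and remember that cage mates reinoculate each other.
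3. If those look normal, feed a 1:1 mix of marked mutant and wild type, with and without a resident community, using the same dose in both. Losing only when the community is present would support competition specific to the gut.

Include a complemented strain, and repeat the attachment assay on recovered colonies, since they could retain the mutation yet carry a suppressor.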